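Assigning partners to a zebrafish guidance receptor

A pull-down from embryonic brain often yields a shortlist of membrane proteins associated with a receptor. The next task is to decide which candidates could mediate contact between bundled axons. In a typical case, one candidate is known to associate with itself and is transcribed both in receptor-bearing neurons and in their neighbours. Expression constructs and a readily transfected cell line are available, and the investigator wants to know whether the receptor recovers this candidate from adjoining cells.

The test should include cells that express receptor and candidate together, facing cells with a distinguishable candidate. A self-associating protein could sit beside the receptor and link it to another copy across the gap. If so, simply mixing receptor-only cells with candidate-only cells removes the link, and a true partner is reproducibly struck off the list.

Begin by checking the host line for its own version of the candidate. Then prepare a resident version and a neighbour version, using different cytoplasmic tags that leave binding motifs intact. Orthologues also serve if species-specific antibodies exist. Never introduce the neighbour version into receptor cells. Transfect the following populations, keeping receptor and neighbour-version levels comparable.

| Culture | First population | Second population |
|---|---|---|
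| Simple test | Tagged receptor | Neighbour version |
| Coexpression test | Tagged receptor and resident version | Neighbour version |
| Bead control | Resident version | Neighbour version |
| Antibody control | Tagged receptor and resident version | Empty vector |

Trypsinize and combine each pair roughly 24 hours later, and harvest after 48 hours of co-culture. Also maintain the populations of the coexpression test apart and combine their lysates. Precipitate the receptor, then blot inputs and precipitates for all three proteins.

Score the neighbour version divided by recovered receptor. The resident version cannot answer the question, because it may come down without any contact between cells. Accept a signal only if it exceeds the antibody control and combined lysates, and the bead control is clean.

When only the coexpression test is positive, the complex between cells appears to require candidate in the receptor's membrane. When both tests are positive, added resident protein is dispensable. When neither is, record association as undetected in this system.

Support for such dependence is limited and comes from overexpression, so compare both tests for each plausible candidate. Direct binding and a role in axon bundling require separate experiments.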